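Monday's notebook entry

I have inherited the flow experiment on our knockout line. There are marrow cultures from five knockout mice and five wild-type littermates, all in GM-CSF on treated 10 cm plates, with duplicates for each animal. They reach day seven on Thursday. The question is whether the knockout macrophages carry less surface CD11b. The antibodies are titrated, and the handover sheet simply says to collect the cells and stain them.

These intensity values come from cells that must first be prised off plastic, so each reflects both expression and harvest damage. GM-CSF macrophages cling hard. Warming them in Accutase would cost CD11b signal, probably through cleavage, and I cannot assume both genotypes would lose equally. I could create the very phenotype I am looking for.

I will therefore let the scraper finish the job. After a calcium- and magnesium-free PBS rinse, each plate gets 4 mL of room-temperature Accutase for ten minutes on the bench, and no longer. Loose cells go into cold medium with 10% serum. I will gently scrape the many remaining cells into cold PBS, combine everything, spin for ten minutes at 300 × g, wash, and stain, including a viability dye.

This timing rests on little replication, so my duplicates get 15 minutes of EDTA on ice and scraping. Within matched live gates, I will calculate Accutase intensity over EDTA intensity for each genotype, also checking viability and subsets. A shortfall from one beyond replicate scatter means shorter digestion or EDTA.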